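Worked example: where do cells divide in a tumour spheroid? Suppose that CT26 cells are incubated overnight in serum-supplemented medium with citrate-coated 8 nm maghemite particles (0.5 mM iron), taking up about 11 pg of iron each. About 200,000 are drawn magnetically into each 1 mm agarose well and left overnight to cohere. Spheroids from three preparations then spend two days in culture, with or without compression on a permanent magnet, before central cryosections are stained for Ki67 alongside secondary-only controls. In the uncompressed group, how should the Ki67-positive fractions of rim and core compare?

Let's start with what a cell experiences at each depth. We have a densely packed ball with a radius of roughly 500 µm, while oxygen typically penetrates only 100 to 200 µm into respiring tissue. Rim cells are well supplied, whereas deeper cells face hypoxia, scarce glucose and accumulating acid, all of which push them out of cycle.

We should ask whether the core has had time to show this, since we assembled it from dividing cells and Ki67 lingers after arrest. To erase the contrast, most of that protein would have to survive the whole experiment. But the gradients form within hours, Ki67 largely disappears within a day or two of cycle exit, and we have allowed nearly three days. Carryover might soften the contrast but should not remove it.

What else differs between rim and core? Both come from the same iron-loaded suspension, so any effect of labelling should be shared. Antibody access is also comparable, because we stain after sectioning. Cell death does not cancel, however, since dead central nuclei could inflate our denominator. That would exaggerate the difference without reversing it, and we can limit it by scoring only intact nuclei.

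So we expect a clearly higher Ki67-positive fraction in the rim than in the core. Positive nuclei should concentrate in roughly the outer 100 to 200 µm and become sparser towards a largely quiescent, possibly partly necrotic centre.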